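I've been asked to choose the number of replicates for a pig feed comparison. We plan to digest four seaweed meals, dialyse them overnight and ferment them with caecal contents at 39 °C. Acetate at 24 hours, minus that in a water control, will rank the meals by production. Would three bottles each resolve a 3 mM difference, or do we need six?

Before counting bottles, I notice that one final amount is being credited entirely to one process. Whenever something else feeds such a total, and the blank lacks that contribution, the estimate runs high. Silicone sheets used to sample tissue pollutants do this: they absorb fat along with its pollutants, and uptake varies among organs, so each sheet needs its own correction.

My extra contributor would be acetate arriving with the meal, which water can't mimic. Food digests can retain acids after extensive dialysis. I only suspect it for seaweed, but it could put the most acid-laden meal first, and six bottles would just repeat that error more precisely.

An endpoint excess won't establish production, since the acid could even have started higher and fallen. I'll run a pilot with three bottles per meal and sample each immediately after inoculation, including water controls taken through digestion and dialysis. I'll centrifuge promptly and freeze the supernatants. For each bottle I'll subtract its starting value from its final one, then subtract the control's change. The scatter in those corrected changes will decide between three bottles and six.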